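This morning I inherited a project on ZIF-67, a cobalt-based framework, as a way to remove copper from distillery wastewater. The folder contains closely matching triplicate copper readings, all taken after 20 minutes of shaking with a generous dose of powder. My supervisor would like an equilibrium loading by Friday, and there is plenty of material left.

I cannot treat these readings as a floor, because this framework might transform and let copper go. Its relative ZIF-8 can finish 20–25% below a reproducible half-hour uptake, even when present in excess. Laboratories disagree about that, so I must check ZIF-67 directly.

I will sample closely through two hours, add 6- and 24-hour points, and look for copper rising again. Where late concentrations hold steady, I will multiply the fall from the starting concentration by volume over initial powder mass. Diffraction will show whether the solid has changed.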